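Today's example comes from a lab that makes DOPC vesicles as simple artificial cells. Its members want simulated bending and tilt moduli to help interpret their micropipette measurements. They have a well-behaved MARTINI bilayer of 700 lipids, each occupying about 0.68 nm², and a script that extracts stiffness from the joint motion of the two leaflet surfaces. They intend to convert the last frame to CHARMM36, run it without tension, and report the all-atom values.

The box was chosen under one force field, and the answer will come from another. That should catch your eye, because the force field sets the wavevector, qd, beyond which leaflets no longer undulate together. In DPPC, it falls from about 1.1 inverse nanometers in MARTINI to 0.82 in CHARMM36. The number of lipids you need goes as one over qd squared, so losing a quarter of the range nearly doubles the system.

Does DOPC do the same? We can't assume so, since the all-atom guidance comes from a single lipid. We will borrow 0.82 for planning and let the DOPC data correct us.

Begin by setting your cutoff at 0.9qd, which is 0.74. Next, get the box side from L = √(Na/2), where N counts all the lipids and a is the area of each. Theirs is 15.4 nanometers. List the allowed waves, q = (2π/L)√(i² + j²), using integers i and j. Which nonzero magnitudes pass? Only 0.41 and 0.58 do. We have three parameters to fit, so we want at least four, and no amount of sampling creates another wavelength.

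Try 1,800 lipids. Now the side is nearly 25 nanometers, and five magnitudes pass. Those long waves are far slower than in MARTINI, so think in terms of a microsecond or more if you want to approach 5% precision.

Once you have the trajectory, Fourier transform each leaflet's phosphorus surface and average to get C(q) = Re⟨h₊(q)h₋(q)*⟩. Then fit

L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴].

Let qd vary along with the bending modulus κ and the tilt modulus κθ. Freezing it at a borrowed value pushes its error into your moduli. Redraw the cutoff, refit, and grow the box if fewer than four magnitudes remain.

Finally, get your errors by comparing equal-magnitude wavevectors and shifting the fitted range. If qd lands near √(κθ/κ), expect it to trade off against κθ, and quote the tilt modulus cautiously.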